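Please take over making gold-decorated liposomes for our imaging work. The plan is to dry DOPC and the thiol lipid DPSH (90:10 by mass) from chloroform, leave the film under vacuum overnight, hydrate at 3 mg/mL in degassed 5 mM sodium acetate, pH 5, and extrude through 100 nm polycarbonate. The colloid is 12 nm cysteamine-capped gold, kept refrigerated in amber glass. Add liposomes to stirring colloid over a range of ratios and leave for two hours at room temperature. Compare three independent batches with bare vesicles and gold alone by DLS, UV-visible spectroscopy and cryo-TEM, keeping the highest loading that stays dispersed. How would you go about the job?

I would start by following the thiol from film to gold, since it has to arrive in a reactive form. It spends the night under vacuum, then enters degassed buffer at pH 5, where very little exists as the readily oxidised thiolate. Extrusion and stirring will readmit air, but extensive oxidation over a few hours seems unlikely. DPSH has saturated chains and could cluster, although at roughly a tenth of the lipid in fluid DOPC it should not obstruct extrusion. Any markedly patchy decoration would show in cryo-TEM.

The gold relies on protonated cysteamine for its stability. Entering dilute acetate at pH 5 preserves that charge and introduces little salt and no multivalent buffer anions, so the transfer should not aggregate it. The gold-only comparison would reveal a stock that had deteriorated. The vesicles, meanwhile, contain so little solute that mixing with a dilute colloid should cause only slight osmotic stress.

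On contact, the negatively charged DPSH phosphate should attract the particles, allowing lipid thiols to displace some cysteamine. The most plausible trouble is that one particle bridges two vesicles, or that the assemblies clump near charge neutrality. Adding liposomes to stirred colloid helps because the first vesicles meet excess gold and are coated quickly, and your ratio series is designed to find where dispersion fails.

During the two-hour wait, bound particles could also deform or rupture membranes. DLS and a plasmon shift could not reliably distinguish that from decoration, but cryo-TEM shows membrane shape and separates bound from free gold without drying the sample.

I would make them as planned and keep the highest loading that stays dispersed. I am fairly confident in the chemistry, and the main remaining risk, aggregation at some ratios, is one your comparisons already address.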